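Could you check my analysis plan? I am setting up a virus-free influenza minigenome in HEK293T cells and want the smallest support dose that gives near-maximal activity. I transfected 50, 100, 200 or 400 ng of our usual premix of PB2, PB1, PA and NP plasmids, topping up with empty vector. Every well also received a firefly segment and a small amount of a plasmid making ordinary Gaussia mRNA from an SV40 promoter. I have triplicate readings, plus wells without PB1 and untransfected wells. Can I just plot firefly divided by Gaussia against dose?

Your Gaussia is an ordinary mRNA made by the cell's RNA polymerase II, so firefly is the only viral template in the well. That makes Gaussia a suitable transfection control, and you can plot the ratio as planned.

A firefly/Gaussia ratio becomes misleading when both reporters are viral segments competing for the same machinery. In that arrangement, raising polymerase while holding NP fixed can reduce light output even as the normalised ratio suggests that competition has eased. You have no second segment to compete, and your premix raises NP in step with polymerase. There is no need for single-reporter wells or a competition calculation.

1. Subtract the reading of the untransfected wells from each luciferase measurement, using the appropriate blank for each enzyme.
2. Confirm that the readings fall within the linear range of the luminometer. Dilute and reread any that do not.
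3. Look over the Gaussia values, as you would with any transfection control. They should be broadly similar across doses. An isolated low value suggests a poorly transfected well, while a steady decline with dose would call for a check of cell health and promoter interference.
4. Divide firefly by Gaussia for each well, then calculate the mean and spread of each triplicate.
5. Compare those means with the wells lacking PB1, which show how much signal arises without a working viral polymerase. Any useful dose should lie well above that level.
6. Plot the means against premix dose and choose the lowest dose on the plateau. If the curve is still climbing at 400 ng, you have not yet found the maximum, so either extend the range within your cells' DNA tolerance or accept a submaximal dose.
7. Repeat the transfection on separate days to confirm the choice.

Report the result as firefly activity normalised for transfection, and keep the premix proportions the same in later work.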